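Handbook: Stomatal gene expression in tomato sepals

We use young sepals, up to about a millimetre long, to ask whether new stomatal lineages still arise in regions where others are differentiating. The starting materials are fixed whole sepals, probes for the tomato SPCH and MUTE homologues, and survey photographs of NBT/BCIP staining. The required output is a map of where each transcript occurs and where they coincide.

Survey images form as alkaline phosphatase deposits dye around bound probe. Densely expressing zones show clearly, while dispersed cells may stay invisible, shrinking both the domain and its overlap. Use tyramide fluorescence for the final map, including single-probe samples.

1. Hybridize DIG probes separately for regional maps, or DIG and FITC probes together for cellular co-expression. Give the harder target DIG, as FITC probes can fail.
2. After stringency washes, treat with hydrogen peroxide and block, to suppress native peroxidase and nonspecific binding.
3. Add mouse anti-DIG, wash, add peroxidase-conjugated goat anti-mouse, and wash again.
4. Develop with Alexa Fluor 488 tyramide. This amplification is the key to seeing isolated cells. Adjust antibodies and timing from the kit's recommendations, keeping sense controls blank.
5. For two probes, inactivate the first peroxidase, then use rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide. Omit the anti-rabbit conjugate from one control to expose leftover activity.
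6. Soak for two days in 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, w/v) to clear tissue and outline cells.
7. Mount in ClearSee and acquire base-to-tip confocal stacks, with sequential channels to limit bleed-through.
8. Score dot clusters inside cell walls, confirming epidermal depth in orthogonal views. Examine at least twelve sepals, because double positives can be rare, and swap labels before accepting a negative.
9. Plot each cell's distance from the base, as a fraction of sepal length, against sepal length. For species comparisons, divide the latter by mature length. If there is a nondividing stalk, repeat without it, since it shifts relative positions.

Support for missed domains is qualitative and limited to SPCH in leaves of one species. Compare your map with the surveys to learn whether sepals are affected.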